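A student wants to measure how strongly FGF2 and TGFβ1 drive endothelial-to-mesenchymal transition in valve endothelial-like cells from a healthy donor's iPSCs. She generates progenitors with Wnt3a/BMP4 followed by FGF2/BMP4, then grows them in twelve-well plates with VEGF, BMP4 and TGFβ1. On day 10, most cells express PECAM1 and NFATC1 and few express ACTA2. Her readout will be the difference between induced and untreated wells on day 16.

Consider where the mesenchymal cells in each well come from. A fraction b is present on day 10. Of the remaining cells, a fraction s changes by itself, and induction converts a fraction q of those that otherwise would not. Ignoring differences in growth, the final fractions are:

Untreated: U = b + (1 − b)s

Induced: I = U + (1 − b)(1 − s)q

The measured effect is therefore I − U = (1 − b)(1 − s)q.

Her staining suggests that b is small, but leaves s unknown. BMP4 and TGFβ1 promote the very transition being assayed, which probably explains why most cells specified with them can lose endothelial markers by day 16. As s approaches one, the measured effect vanishes however potent the inducer is. Unless she has shown this batch to be stable, she should start again, minimizing s and then checking it.

1. Make the progenitors as before. On day 4, transfer them to Matrigel at 100,000 cells/cm² in E6 containing 100 ng/mL VEGF-165, with 10 µM Y27632 for the first 24 hours.
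2. Renew the E6 and VEGF every second day, leaving out BMP4, TGFβ1 and FGF2.
3. On day 10, save a baseline sample and measure yield by flow cytometry. Close to nine cells in ten should carry each of GATA4, PECAM1 and NFATC1.
4. Continue controls in 100 ng/mL VEGF until day 16, since lower doses are unproven. Switch induced wells to E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1, without VEGF.
5. Compare both arms with the baseline. Controls should remain cobblestoned, keep PECAM1 and nuclear NFATC1, and show no marked increase in COL1A1, POSTN, CDH2 or TWIST1. Expect ACTA2 in about one control cell in seven and about half of induced cells.

Step 5 is needed for every line, because the recipe has support from only one and results, including drift timing, vary between labs. These fractions also cannot separate conversion from overgrowth by other cells.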